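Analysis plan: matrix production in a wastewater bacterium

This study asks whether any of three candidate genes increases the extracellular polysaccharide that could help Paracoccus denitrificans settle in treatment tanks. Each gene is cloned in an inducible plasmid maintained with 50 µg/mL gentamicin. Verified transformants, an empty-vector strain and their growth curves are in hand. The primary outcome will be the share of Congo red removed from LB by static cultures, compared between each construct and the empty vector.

A supernatant reading records how much dye has left solution, whatever removed it. Gentamicin can precipitate Congo red, probably by pairing with the oppositely charged dye, so continuous selection could make precipitate count as polysaccharide. A gentamicin-containing blank is not a reliable remedy, since less soluble dye remains and cells may change the amount precipitated. We will therefore exclude gentamicin from all assay cultures and controls.

1. We will first incubate and centrifuge sterile dye medium with and without each additive, including the inducer. The final medium must show no red pellet or loss of absorbance. We will also test gentamicin, because the evidence for its interference is only qualitative.
2. Overnights will be grown with gentamicin, pelleted, and resuspended in antibiotic-free LB to limit carryover.
3. All four strains will start at OD600 0.05 in LB with 40 µg/mL Congo red and inducer.
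4. We will prepare cell-free dye medium and a dye-free culture of each strain. The latter will reveal growth differences and secreted compounds that absorb at 490 nm.
5. All tubes will be incubated together without shaking. We will disrupt pellicles, centrifuge at 14,000 × g for five minutes, and read supernatants at 490 nm against plain LB.
6. Percent bound will be 100 × [1 − (S − B)/C], with S the sample absorbance, B that of its dye-free culture, and C that of the cell-free dye medium. Each construct will be compared with the empty vector, after normalizing to biomass if growth differs.
7. Dispersed endpoint cultures will be plated with and without gentamicin. Plasmid retention will be the selective count divided by the nonselective count.

Plasmid loss tends to understate a gene's effect. If it is substantial or uneven, we will shorten the incubation, integrate the constructs, or switch to a marker whose antibiotic passes step 1.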